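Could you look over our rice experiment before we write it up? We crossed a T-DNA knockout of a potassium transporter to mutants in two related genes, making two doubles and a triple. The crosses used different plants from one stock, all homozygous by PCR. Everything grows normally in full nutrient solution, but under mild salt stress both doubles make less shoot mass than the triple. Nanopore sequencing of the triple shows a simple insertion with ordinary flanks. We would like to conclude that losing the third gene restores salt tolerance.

Your crosses began with different plants, and you have sequenced the descendants of only one. PCR shows that the insertion is present and the intact allele absent. A stock can pass that test while holding versions with and without a large adjacent duplication, so your doubles may carry extra genes that matter only under salt. How often this happens is unknown, so check directly.

1. Trace each line's founder, and obtain long reads from every line, using the seed generation you tested.
2. Assemble each insertion locus separately.
3. Divide windowed depth by the genome-wide median for several hundred kilobases on each side. Expect about 1 normally, 1.5 for a heterozygous duplication and 2 for a homozygous one. Locate breakpoints with split reads.
4. Grow the original stock under salt and look for distinct classes of plants.
5. If you find a variant, use breakpoint PCR to test whether low shoot mass cosegregates with it.

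Claim restored tolerance once the pattern also holds with an independent allele of the shared transporter.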